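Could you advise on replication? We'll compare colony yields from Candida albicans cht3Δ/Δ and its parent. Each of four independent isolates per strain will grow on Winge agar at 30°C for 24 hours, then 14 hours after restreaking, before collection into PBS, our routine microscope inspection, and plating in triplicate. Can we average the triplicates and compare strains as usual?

Most people would worry about treating repeat plates as independent, but your four isolates supply real replication.

The other question is whether one counted object means one unit, since grouping lowers counts in a way that replication can't repair. Purified gene delivery vectors, for instance, can cluster and be sized as single large particles, probably because their sugars stick.

That bias requires groups in the sample. Your mutant makes them in YPD broth at 30°C and 37°C, where a whole chain yields one colony. But your two passages on Winge agar at 30°C, harvested directly, are just the conditions under which it shows no evident defect. Go ahead, average each triplicate, and compare four values per strain.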